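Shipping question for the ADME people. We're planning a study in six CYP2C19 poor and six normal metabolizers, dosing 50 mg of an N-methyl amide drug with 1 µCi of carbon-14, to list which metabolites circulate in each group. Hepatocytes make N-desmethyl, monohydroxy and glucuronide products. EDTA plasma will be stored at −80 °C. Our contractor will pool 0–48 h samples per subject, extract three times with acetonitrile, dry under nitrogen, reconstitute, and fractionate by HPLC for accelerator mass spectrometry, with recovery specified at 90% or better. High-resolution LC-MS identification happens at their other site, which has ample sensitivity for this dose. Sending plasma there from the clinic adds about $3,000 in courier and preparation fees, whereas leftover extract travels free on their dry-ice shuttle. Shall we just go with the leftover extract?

The aim is a list of circulating metabolites in each group, so I need to know whether the extract could lose or alter something that plasma would preserve. Extraction loss comes to mind first. Recovery of 90% or better leaves room for a minor polar product, perhaps the glucuronide, to be underrepresented, but the identification site would have to extract plasma too. The peaks that need names are those in the radiochromatogram, and using the same extract makes matching them easier.

Pooling over 48 hours dilutes short-lived metabolites, but sensitivity is ample, and pooling within subjects keeps poor and normal metabolizers separate. The tiny radioactive dose doesn't limit LC-MS, which sees material from the whole 50 mg. If the label were on the N-methyl group, the desmethyl product would be invisible to accelerator mass spectrometry, but it would still be in the extract, so that has no bearing on shipping.

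Chemical change during workup is harder for me to dismiss. N-methyl amides are demethylated through an N-hydroxymethyl intermediate, which can be stable enough to circulate but can also lose formaldehyde with warmth or base. The monohydroxy product could be that compound, and the glucuronide could be its conjugate. Breakdown during drying would inflate the desmethyl peak and might remove an entry from the list, while recovery of a core label still looked fine. However, nothing here establishes where the hydroxyl sits or that it is labile. Shipping plasma would help only if the other site used a gentler preparation, and I can find out whether one is needed without spending clinical material.

I would go with the leftover extract, and I'm fairly confident it will serve. Before the study samples are processed, have the contractor spike hepatocyte incubate into blank plasma and compare the full workup with a cold, undried supernatant, looking for loss of the monohydroxy peak and gain of desmethyl. Keep an unextracted aliquot of each pool at −80 °C, so that the $3,000 is spent only if conversion shows up.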